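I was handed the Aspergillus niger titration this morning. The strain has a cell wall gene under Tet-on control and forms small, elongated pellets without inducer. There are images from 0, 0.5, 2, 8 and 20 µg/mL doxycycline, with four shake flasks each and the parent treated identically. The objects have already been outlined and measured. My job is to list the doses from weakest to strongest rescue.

My instinct is to use morphology number, but that is about (solidity/aspect ratio)^1.5, so a tenth off each leaves it unchanged. Middle doses could do exactly that if pellets round up while healthy hyphae sprout unevenly. Solidity alone might even put those doses last.

I will therefore compare flask means with the same-dose parent for diameter, aspect ratio and percentage of fungal area in pellets, and rank on those three gaps, noting conflicts. If solidity slips away from the parent, I need to see the edges before judging it. It could mean new growth, injury or poor segmentation.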